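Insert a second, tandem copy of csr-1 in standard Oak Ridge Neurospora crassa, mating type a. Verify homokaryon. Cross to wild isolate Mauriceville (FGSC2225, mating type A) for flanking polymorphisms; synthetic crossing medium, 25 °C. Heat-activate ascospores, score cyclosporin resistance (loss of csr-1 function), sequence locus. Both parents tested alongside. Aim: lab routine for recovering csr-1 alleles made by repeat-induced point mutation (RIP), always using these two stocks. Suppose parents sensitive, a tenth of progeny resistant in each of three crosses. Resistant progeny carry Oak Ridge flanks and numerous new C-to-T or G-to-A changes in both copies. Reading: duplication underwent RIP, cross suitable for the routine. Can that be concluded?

Resistance only tells us that a spore lacks working cyclophilin, so let's see what else could get us there. Mauriceville might contribute a resistant allele, but it tests sensitive, and the resistant progeny carry Oak Ridge flanks. The insertion might have destroyed csr-1 function beforehand, with untransformed nuclei hiding the recessive resistance, but that parent is a sensitive homokaryon. Spontaneous mutants could turn up under selection, though hardly in a tenth of the progeny three times over, each with numerous substitutions.

Could it be silencing, or some unlinked interaction between the two backgrounds? Neither would rewrite the sequence. Recombination between the repeats could remove a copy, but both are still there. Conversion from Mauriceville would bring in that parent's existing variants, whereas these changes are new. Numerous C-to-T or G-to-A transitions in both copies of a duplication, appearing after a cross, are just what RIP produces.

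Now, what would we miss? Lightly mutated spores that keep one functional copy stay sensitive, and only about half the progeny inherit the Oak Ridge locus anyway. So a tenth overall means roughly a fifth of those have lost function, and the true RIP frequency may be higher. That would matter if we were measuring RIP efficiency, but we only want to recover alleles, and about ten per hundred progeny is plenty.

That leaves the wild partner. RIP acts in the haploid nucleus before nuclear fusion, so Mauriceville needs no duplication of its own. Its background could influence the yield, and another isolate might behave differently, but the routine always uses these two stocks, and the three crosses test exactly that pairing.

So yes, with those results you can conclude that the duplication underwent RIP and that the cross suits the routine. Go ahead as planned.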